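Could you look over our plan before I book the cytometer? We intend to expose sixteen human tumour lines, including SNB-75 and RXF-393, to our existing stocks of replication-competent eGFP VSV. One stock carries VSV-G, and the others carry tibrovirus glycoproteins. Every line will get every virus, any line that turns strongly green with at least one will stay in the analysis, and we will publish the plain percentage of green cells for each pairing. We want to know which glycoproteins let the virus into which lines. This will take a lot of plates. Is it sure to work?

Yes, for finding the lines that your envelopes can infect efficiently. With these viruses, a line can resist VSV-G and still be infected well when the same core carries a different glycoprotein. Beatrice Hill virus G does this in both SNB-75 and RXF-393, and Bivens Arm virus G does it in RXF-393. A VSV-G prescreen would throw those positives away, and your design keeps them. It cannot promise an explanation for a line in which nothing works.

Run it as follows.

1. Plate all sixteen lines and a reference line that VSV-G infects readily. Include uninfected wells of each to set the background.
2. Add each virus to its own wells at MOI 3. Resist any pressure to shorten the envelope list, because SNB-75 and RXF-393 each resist at least one tibrovirus glycoprotein too. Even the Ekpoma virus 1 and 2 glycoproteins, which infect tumour lines broadly, are weak in SNB-75.
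3. Count eGFP-positive cells at 24 hours, and read duplicate plates at 72 hours in case signal is delayed.
4. Confirm that VSV-G infects the reference. A failure there would put the stock or the run in doubt.
5. Retain each line that gives a strong signal with any envelope. That signal shows that the cells support the core and reporter, so a VSV-G failure in the same line lies in VSV-G-mediated entry.
6. Tabulate 100 × positive cells ÷ cells counted for each pairing, with VSV-G in its own column. Do not divide by that column, since it is no ceiling and its low values would inflate the other scores.
7. List lines with only faint or absent signal as unresolved. A trace from one envelope does not exclude a block after entry.

The extra plates are what recover the positives, so book the cytometer and run the whole grid.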